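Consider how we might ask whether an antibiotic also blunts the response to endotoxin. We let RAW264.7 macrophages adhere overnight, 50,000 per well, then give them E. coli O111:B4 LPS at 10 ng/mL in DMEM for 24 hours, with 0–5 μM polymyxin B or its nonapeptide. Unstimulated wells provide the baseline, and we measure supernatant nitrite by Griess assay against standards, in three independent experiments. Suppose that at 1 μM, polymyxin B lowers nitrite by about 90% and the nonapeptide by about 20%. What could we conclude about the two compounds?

The signal begins with LPS activating TLR4, which induces nitric oxide synthase. The resulting nitric oxide oxidises to nitrite and nitrate, and the Griess assay counts only the nitrite. Some product is therefore missed, but neither peptide should appreciably alter that split or interfere with colour development at 1 μM. Nitrite remains a fair comparative measure.

Signal could also be lost at its source if the peptides damaged the macrophages. Polymyxin B is membrane active and more toxic than its nonapeptide, so toxicity could give the same ranking. However, it would have to disable most of the cells to explain a 90% fall. A concentration of 1 μM is roughly 1.3 μg/mL, well below the 10 μg/mL routinely tolerated in macrophage cultures, making this explanation unlikely.

Interception of LPS fits much better. Polymyxin B binds lipid A through both its positive charges and its hydrophobic groups, and is present here in roughly hundredfold excess by mass. The nonapeptide retains the cationic ring but lacks the fatty acyl tail and one diaminobutyrate residue, so it neutralises LPS poorly.

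Polymyxin B thus strongly blunts the LPS-induced nitric oxide response at 1 μM, while the nonapeptide is much less effective. The likeliest explanation is direct endotoxin neutralisation that depends substantially on the acylated N-terminal segment, although nitrite does not itself measure binding. A numerical potency ratio should come from the full dose curves, since 90% versus 20% compares effects at only one concentration.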